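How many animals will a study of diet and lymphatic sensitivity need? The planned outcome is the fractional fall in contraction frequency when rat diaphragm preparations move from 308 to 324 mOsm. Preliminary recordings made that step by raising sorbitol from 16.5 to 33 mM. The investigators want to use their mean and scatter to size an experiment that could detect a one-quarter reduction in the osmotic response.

An immediate power calculation would probably start from an inflated effect and could call for too few animals. To see why, approximate frequency as a product:

f = f₀ × G × H × S.

Here f₀ is the intrinsic rate, G the glucose effect, H the osmotic effect and S the substitute's own effect, which depends on dose and time. Dividing test by baseline gives

R = [H(324)/H(308)] × [S(test)/S(baseline)].

Only the first bracket is wanted. For sorbitol, S is roughly 0.8 at the lower dose and 0.5 at the higher. If the effects multiply, R would be near 0.6 even without any osmotic response. The design must bring the second bracket close to one.

1. Keep G near one, since suppressed vessels leave little to measure. Compare working glucose with about 5 mM and select a non-suppressive level.

2. Bring S near one by using mannitol. Prepare 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM each of CaCl₂ and MgCl₂, and 16.5 mM glucose, at pH 7.4. Add 16.5 or 33 mM mannitol and verify about 308 or 324 mOsm. Revalidate if glucose must be lower.

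3. Check S for both diets. At 37°C, constant osmolarity and non-suppressive glucose, record 5 minutes without mannitol and 20 in mannitol control. Note how long frequency matches vessels remaining in glucose alone.

4. Limit exposure, because S stays reliably near one for only about 20 minutes. Equilibrate in glucose-only solution, then allow 5 minutes for mannitol baseline and at most 15 for one challenge.

5. Remove residual drift by calculating, every minute, E = 1 − R(test)/R(time-matched mannitol control). Keep peak and late values separate, expecting a plateau after roughly 10 minutes. High-dose mannitol may still have some effect of its own.

Size the study from these new recordings, using one quarter of the late E as the target difference together with its between-animal standard deviation.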